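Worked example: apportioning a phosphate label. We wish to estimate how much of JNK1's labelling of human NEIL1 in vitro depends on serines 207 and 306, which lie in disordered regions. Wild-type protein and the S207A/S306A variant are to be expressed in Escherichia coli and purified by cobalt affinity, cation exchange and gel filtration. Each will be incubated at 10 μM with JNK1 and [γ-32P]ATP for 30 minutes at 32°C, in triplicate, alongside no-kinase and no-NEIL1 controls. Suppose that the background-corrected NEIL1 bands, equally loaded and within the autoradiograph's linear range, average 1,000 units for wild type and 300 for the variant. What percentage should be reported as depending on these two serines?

Because the bands are background-corrected, equally loaded and within the linear range, their intensities are proportional to the phosphate incorporated per NEIL1 molecule. The variant retains 300/1,000, or 30%, of the wild-type label.

Could the loss reflect a misfolded variant instead of missing phosphate acceptors? That would require the substitutions to disturb the structure substantially. Changing serine to alanine removes only a hydroxyl group, and both residues lie in disordered regions, where they contribute little to the folded core. Both proteins also pass through cation exchange and gel filtration, which would expose gross misbehaviour and remove aggregates. Misfolding is therefore an unlikely explanation, and the direct comparison holds.

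The label lost is 1,000 − 300 = 700 units, and 700/1,000 × 100 = 70%. The remaining 30% represents phosphorylation at other residues. Since both serines were replaced together, the figure describes their combined contribution.

Under these conditions, about 70% of JNK1's labelling of NEIL1 depends on serines 207 and 306.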